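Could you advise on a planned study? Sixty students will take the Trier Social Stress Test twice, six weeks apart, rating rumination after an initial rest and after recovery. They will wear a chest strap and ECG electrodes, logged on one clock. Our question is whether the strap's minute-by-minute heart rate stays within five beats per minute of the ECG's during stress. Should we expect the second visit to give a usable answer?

Misaligned recordings are the usual worry, but your shared clock takes care of that.

What caught my eye was the return visit, since a challenge often does less once it is familiar. On a second Trier test, hardly anyone may show a reliable rumination increase over the early resting score, possibly because the novelty has gone. That could well happen in your students, and it would matter if you were testing a treatment for rumination.

To mislead you, though, the fading response has to enter your comparison. You are comparing two instruments on the same heart during the same minute. Whatever the student is thinking, the ECG supplies the value that the strap should report. Heart rate can also still rise on a repeat visit.

So yes, expect a usable answer. Calculate the bias and limits of agreement in the ordinary way, allowing for repeated readings within people, and keep both visits.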